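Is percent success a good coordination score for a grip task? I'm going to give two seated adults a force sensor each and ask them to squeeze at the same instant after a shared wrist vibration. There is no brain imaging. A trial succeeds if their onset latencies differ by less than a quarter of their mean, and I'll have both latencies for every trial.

Most people would just rank pairs by success. But your rule equals (RT1 + RT2)/8, which gives slow pairs more leeway, and in button games sheer racing often wins too. Success alone can't establish coordination.

Findings vary by lab, and squeezes may differ from presses, so examine pilot latencies and raw gaps. Keep your rule unless racing is common and often succeeds. If it is, try smoothly shrinking the window for quick squeezes, and tell players that haste makes things harder without giving the formula. That isn't a proven fix, so run a second pilot before committing.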